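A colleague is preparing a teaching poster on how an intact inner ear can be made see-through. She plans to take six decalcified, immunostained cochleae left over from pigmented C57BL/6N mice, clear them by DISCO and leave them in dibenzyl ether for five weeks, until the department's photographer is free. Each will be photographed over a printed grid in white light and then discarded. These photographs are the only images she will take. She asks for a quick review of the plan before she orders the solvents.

The five-week wait deserves a look, because it would matter in a fluorescence experiment. When immunostained cochleae from pigmented mice spend more than one to two weeks in dibenzyl ether after DISCO, nearly all acquire nonspecific fluorescence in the stria vascularis, most likely from the long contact with that solvent. It lies mainly in the far-red and near-infrared channels and can outshine the antibody label. Anyone who needs to read such a label should image within a week or clear in ethyl cinnamate.

Here, however, the only record is a white-light photograph of a grid seen through the tissue. No fluorescence will be measured, so there is no staining to misread. What she needs is transparency, and DISCO gives more of it than ethyl cinnamate, which can also leave the dark strial pigment visible. That pigment can fade during weeks in dibenzyl ether, which would only improve her pictures.

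She has no need for a different solvent or an earlier appointment. She should order the reagents and proceed as planned.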